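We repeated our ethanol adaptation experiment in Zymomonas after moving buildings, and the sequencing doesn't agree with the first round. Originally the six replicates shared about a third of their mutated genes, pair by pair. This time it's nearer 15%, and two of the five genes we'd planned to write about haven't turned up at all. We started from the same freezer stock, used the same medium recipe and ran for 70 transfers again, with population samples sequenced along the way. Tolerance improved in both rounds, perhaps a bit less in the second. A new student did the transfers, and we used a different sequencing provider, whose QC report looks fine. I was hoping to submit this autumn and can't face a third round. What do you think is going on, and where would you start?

My first bet is that the two datasets detect different things, and I doubt you need a third round. A provider's QC can pass while depth, library preparation or read length differ enough to change the calls. Extra rare calls dilute overlap, while shallow coverage loses shared ones.

Start by running both rounds' raw reads through one pipeline, downsampled to equal depth, using only the final transfer and a 10% cutoff. Merging unequal numbers of time points can itself create this gap. Filter out ancestral variants identically, then compare genes per population and genes shared per pair. Longer lists with the same number shared suggest noise or transient variants, whereas fewer shared genes suggest missed calls or real differences. If your lists pooled time points, also compare the rounds on matched transfers with and without mutations seen only once in a population, filtering before collapsing to genes. These can pass a frequency cutoff, and probably explain the lower overlap if round two has more and removing them closes the gap. Inspect your two missing genes in the alignments too, looking for poor coverage, deletions and insertion sequences, which SNP callers miss but breseq usually finds.

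If the gap survives, I would next suspect weaker selection or tighter bottlenecks, which would fit the smaller tolerance gain. Go through a transfer with the student, comparing volumes, timing, sealing and when the ethanol is added, and check the incubator temperature. Evaporation and aeration can change the selection without any change in recipe. Assay both rounds' endpoints beside the ancestor to see whether tolerance really differs.

It is also possible that round one was artificially parallel. If those two genes carried identical nucleotide changes across replicates, suspect variants in the shared starter culture or cross-contamination, especially if they also share passenger mutations. Different alleles in each flask would show independent origins.

If it is still unclear, send three or four archived DNA samples from each round to one provider on one run. Should the difference prove real, report both rounds, lead with the three genes that recurred, and describe the other two as specific to round one. Three genes found in independent experiments make a good basis for an autumn submission.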